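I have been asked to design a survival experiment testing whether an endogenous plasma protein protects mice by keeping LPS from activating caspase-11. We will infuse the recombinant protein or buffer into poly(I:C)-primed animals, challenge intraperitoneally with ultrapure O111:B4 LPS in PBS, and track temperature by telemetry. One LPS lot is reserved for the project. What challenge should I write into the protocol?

The claim concerns a particular route to death, while the measurement only tells me whether death occurred. If two routes have to operate together, cutting either saves the animal, and I am liable to credit whichever one I had in mind.

LPS is sensed by TLR4 at membranes and by caspase-11 in the cytosol. A circulating protein could easily interfere with the first. At a dose gentle enough to spare most *Casp11*−/− mice, that alone might produce survivors, and we would announce a regulator of cytosolic sensing that has nothing to do with it.

Doesn't poly(I:C) deal with this? It replaces TLR4 for inducing the caspase, but lethality can still need TLR4 until the challenge is high enough. My criterion must be that primed *Tlr4*−/− mice succumb too.

I will specify 10 mg/kg poly(I:C), a seven-hour wait, and a pilot bracketing 25 mg/kg LPS, since the threshold may move with colony and lot. Wild type and both knockouts will be followed past 48 hours. The working dose will be the lowest that reliably takes *Tlr4*−/− mice to humane endpoints with some *Casp11*−/− advantage remaining, even if only a quarter of those live. Then I will ask whether the protein still protects mice without TLR4.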